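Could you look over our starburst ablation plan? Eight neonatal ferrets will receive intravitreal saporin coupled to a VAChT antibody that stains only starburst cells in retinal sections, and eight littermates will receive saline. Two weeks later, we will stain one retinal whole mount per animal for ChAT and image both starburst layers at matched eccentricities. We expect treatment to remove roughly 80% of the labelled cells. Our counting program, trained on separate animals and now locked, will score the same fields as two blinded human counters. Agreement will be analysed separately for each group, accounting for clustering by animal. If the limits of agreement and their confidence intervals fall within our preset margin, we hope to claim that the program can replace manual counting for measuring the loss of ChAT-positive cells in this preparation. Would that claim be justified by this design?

The hardest images for your program will probably come from the treated retinas. Dying starburst cells can leave stained fragments, some engulfed by microglia, and survivors may be shrunken or faint. Two weeks should clear much of the debris, but even a little matters when only a fifth of the cells remain. False detections equal to 2% of the normal count would inflate the treated count by 10%.

Your design would expose that, because you compare the program with blinded humans in the treated group separately. Good performance on saline retinas cannot conceal poor performance after ablation, and any merging of neighbours in the denser control fields gets its own test. Imaging both layers at matched eccentricities covers their different backgrounds, while locking a program trained on other animals prevents it from being tuned to these images.

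What if some cells survive but stop making detectable ChAT? The humans and the program would both miss them, and could agree while overstating cell death. That would undermine a claim about how many neurons were killed. You are claiming only that the program can replace people in measuring the loss of ChAT-positive cells, and an unstained cell is absent by either method. Similarly, antibody specificity in sections does not prove that the toxin spares every other cell type in a living eye, but your comparison does not depend on that.

Eight animals per group is a modest sample, and many fields from one retina cannot substitute for more ferrets. However, you account for clustering and require the confidence intervals, as well as the limits themselves, to fit within a preset margin. Too little information would therefore tend to make you miss your criterion rather than pass it undeservedly.

So yes, if both groups meet that criterion, I am confident that your claim is justified as worded, for this preparation and the range of depletion you actually obtain. I would go ahead with the study as you have designed it.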